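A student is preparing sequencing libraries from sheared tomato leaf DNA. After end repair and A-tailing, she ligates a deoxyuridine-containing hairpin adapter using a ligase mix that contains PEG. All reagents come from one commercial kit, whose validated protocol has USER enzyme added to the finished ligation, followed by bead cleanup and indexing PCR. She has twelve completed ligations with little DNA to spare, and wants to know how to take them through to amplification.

She should add the kit's USER enzyme directly, at the stated volume, incubate as instructed, and continue with bead cleanup and PCR.

Hairpins must be opened because closed ones amplify poorly, and there is a setting in which direct addition largely fails. When a deoxyuridine hairpin is joined to single-stranded cDNA with T4 DNA ligase and PEG, and the reaction is heat-inactivated, Thermolabile USER II opens only about a tenth of the ligated product in that mixture. It cuts free adapter well in ligation buffer, so the failure is easy to miss. The remedy there is to column-purify first and digest in fresh buffer.

The deciding fact for the tomato libraries is that the student is following a kit validated for direct addition, with its own adapter, buffer and enzyme. Poor cleavage in a different reaction does not overturn that validation. An extra column would cost time and some DNA with no expected benefit. She can proceed as written, choosing the PCR cycle number that the kit recommends for her input.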